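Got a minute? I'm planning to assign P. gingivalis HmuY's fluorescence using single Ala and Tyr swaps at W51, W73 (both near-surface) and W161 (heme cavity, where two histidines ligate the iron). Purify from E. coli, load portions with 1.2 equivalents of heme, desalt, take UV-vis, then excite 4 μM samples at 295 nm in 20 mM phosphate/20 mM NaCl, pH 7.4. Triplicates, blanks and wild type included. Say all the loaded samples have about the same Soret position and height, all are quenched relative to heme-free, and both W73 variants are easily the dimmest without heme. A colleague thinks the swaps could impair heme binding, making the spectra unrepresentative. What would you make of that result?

For impaired binding to mislead you, a variant would have to end up with much less heme, or hold it differently. W161 is the plausible candidate, since it lines the cavity, but your UV-vis checks for both problems. Losing heme during desalting would lower the Soret at matched protein concentration, while losing bis-histidine ligation or carrying heme nonspecifically would shift or broaden it. Yours all match wild type, and the quenching fits with bound heme too. Affinity could still have dropped somewhat, but that hardly matters for these spectra as long as the site stays filled.

The W73 comparison also comes from heme-free protein, so binding strength can't explain it. At 295 nm you're exciting tryptophan almost exclusively, so the introduced tyrosine adds next to nothing, and two quite different replacements giving the same drop points to loss of W73's own emission.

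I'd take the spectra as representative. Your variants bind heme much like wild type under these conditions, and W73 is the main contributor to heme-free HmuY's fluorescence.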